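A nematode dipped briefly in water at 95°C dies, and its gut loses its normal shape. Yet fluorescent proteins fixed in its membranes generally still glow where they belong, while the gut's own fluorescence fades by an unknown mechanism. The state of a specimen is a poor guide to any one signal.

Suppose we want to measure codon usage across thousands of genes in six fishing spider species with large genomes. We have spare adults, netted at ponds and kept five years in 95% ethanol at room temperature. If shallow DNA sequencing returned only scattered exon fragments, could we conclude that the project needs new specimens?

That conclusion would condemn treated material without testing the direct readout, and different signals fail separately. Storage is our hot dip, and overlapping RNA fragments are our lingering glow. Scattered exons are expected when most reads land in noncoding DNA, so we would be abandoning the collection without learning anything about its transcripts.

Those transcripts can last, probably through dehydration. Such spiders can give about 90% BUSCO recovery, a measure of gene completeness, and thousands of shared genes. So blot a few spares, powder them whole over liquid nitrogen, and extract with 900 µl TRIzol and 8 µl glycogen, scaled up for large animals. Sequence amplified cDNA, and recollect only after repeated failure.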